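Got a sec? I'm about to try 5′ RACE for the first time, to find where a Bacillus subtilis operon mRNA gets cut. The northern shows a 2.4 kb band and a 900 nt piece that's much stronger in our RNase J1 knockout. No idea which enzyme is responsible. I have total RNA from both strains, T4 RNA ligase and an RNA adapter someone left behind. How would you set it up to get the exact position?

I'd ligate the adapter straight onto untreated RNA. Your 900 nt piece is probably a downstream cleavage product that J1 normally degrades, so it should carry a ligatable 5′ monophosphate.

1. Locate the fragment roughly, reprobing the northern if necessary. Design nested reverse primers about 150 to 300 nt downstream of its expected start.
2. Confirm the adapter's sequence and 3′ hydroxyl, and check it on a denaturing gel. Reorder if in doubt.
3. Heat 2 to 5 µg of DNase-treated RNA from each strain with 50 to 100 pmol adapter at 65°C for five minutes, then chill.
4. Ligate in 20 µl with buffer, 20 units of T4 RNA ligase 1, 1 mM ATP, 10% DMSO and RNase inhibitor, overnight at 16°C. Include a no-ligase control.
5. Clean up, reverse transcribe with the outer primer, and run 25 to 30 PCR cycles with the adapter and inner primers.
6. Clone the band enriched in the knockout and sequence about ten colonies, since cuts can be ragged. The first base after the adapter marks the end.

Run an RppH-pretreated aliquot too, as a much stronger band suggests a transcription start. Treat another with T4 polynucleotide kinase and ATP before ligation to capture 5′ hydroxyls, and sequence it even if untreated RNA works. In J1 knockouts, hydroxyl ends such as EndoA's can lose two nucleotides, sometimes more, and become ligatable. A kinase-dependent end just upstream is then the likely cut.

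If nothing amplifies, use fluorescent primer extension. Once you have the position, test RNase Y first, unless the end needed kinase.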